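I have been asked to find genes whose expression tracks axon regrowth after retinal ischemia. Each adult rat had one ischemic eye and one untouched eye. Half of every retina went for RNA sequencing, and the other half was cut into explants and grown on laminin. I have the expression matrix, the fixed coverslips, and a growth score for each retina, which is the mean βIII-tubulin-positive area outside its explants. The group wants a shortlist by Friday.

My shortlist will track whatever that score measures. Ischemia sends more Müller cells and astrocytes out of explants, and some express βIII-tubulin. The score could climb without one extra axon, and I would hand over reactive glial genes labeled as regeneration genes.

So I need a better score first. I will restain for GFAP and nuclei, then image the full rim of equally sized explants. With the labels hidden, I will count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. Glial processes may reach that far, so the GFAP test still applies there. Where an axon seems to ride on glia, I will check confocal sections, since erasing GFAP-positive pixels would erase that axon too.

I will average five to eight attached explants per retina and relate each rat's between-eye difference in counts to its difference in expression. GFAP-positive outgrowth area divided by explant area gets its own column, so I can see which genes follow migration. Even the surviving candidates will only be correlates of growth in culture.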